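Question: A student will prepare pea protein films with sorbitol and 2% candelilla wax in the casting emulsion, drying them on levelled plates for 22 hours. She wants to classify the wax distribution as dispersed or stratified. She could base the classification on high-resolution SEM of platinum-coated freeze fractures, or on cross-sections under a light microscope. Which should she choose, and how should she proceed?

Model answer: The choice turns on contrast, since the task is to tell two touching materials apart. An instrument that responds chiefly to surface form may show them as continuous, however fine its resolution.

Coated fractures display wax globules clearly but can miss wax-rich layers, probably for this reason. SEM would therefore push her toward "dispersed", although globules prove only that some wax remains inside. In slowly dried films of this kind, wax can also accumulate at both faces.

She should choose light microscopy, giving the wax its own colour by adding Sudan III before emulsifying. She should inspect both edges of each section by differential interference contrast at about 200×, against a lipid-free film. SEM is then useful on the air side and underside, at 1000–2500× in several fields. Stained bands together with internal globules mean a partly stratified film.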